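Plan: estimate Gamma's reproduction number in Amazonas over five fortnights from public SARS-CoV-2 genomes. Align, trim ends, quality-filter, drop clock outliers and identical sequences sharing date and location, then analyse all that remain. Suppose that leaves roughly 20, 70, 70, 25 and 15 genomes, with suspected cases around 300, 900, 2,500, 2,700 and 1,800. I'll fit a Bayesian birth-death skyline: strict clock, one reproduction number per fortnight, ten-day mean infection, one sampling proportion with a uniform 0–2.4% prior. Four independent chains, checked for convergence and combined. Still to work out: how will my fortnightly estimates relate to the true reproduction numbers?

The later estimates will probably be too low, falling below one too soon, and the early ones may be inflated.

Genomes per suspected case run at roughly 7%, 8%, 3%, 0.9% and 0.8%. That ninefold fall is too large for one sampling proportion, so the model will read reduced sequencing as reduced transmission. Cases nearly triple in fortnight three while genomes stay flat, then hold steady in fortnight four while genomes fall by about two thirds. Branching times will only partly offset this, and converged chains will share the bias.

I'll instead fit fortnightly sampling proportions with case-informed priors allowing values above 2.4%, and compare against subsamples drawn in proportion to cases.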